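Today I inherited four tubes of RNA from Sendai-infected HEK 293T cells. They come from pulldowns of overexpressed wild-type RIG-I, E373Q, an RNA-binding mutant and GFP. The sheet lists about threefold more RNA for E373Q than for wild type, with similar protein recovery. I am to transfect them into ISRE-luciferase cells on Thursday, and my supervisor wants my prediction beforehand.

My prediction is that wild type will be clearly active and E373Q will sit near GFP. I was tempted to write down one-third of wild type, but that assumes the mutant keeps its viral cargo while collecting extra RNA. E373Q cannot hydrolyze ATP to get off host duplexes. It probably ends up parked on ribosomes, with little left over for viral RNA.

I will use 250 ng per well in 24-well plates and titrate the wild-type sample downward. After subtracting the control background, I can read the mutant's relative activity per nanogram from that curve. Multiplying by three, its relative yield per protein, would give about one if dilution were the whole story. I expect far less, and will quote an upper limit if the signal matches the controls.

Because the mechanism is an inference, I also want 28S:18S ratios and viral RNA measurements for inputs and eluates. Low viral input would point to suppressed infection. A well containing both RIG-I preparations will tell me whether the mutant's RNA inhibits the reporter.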